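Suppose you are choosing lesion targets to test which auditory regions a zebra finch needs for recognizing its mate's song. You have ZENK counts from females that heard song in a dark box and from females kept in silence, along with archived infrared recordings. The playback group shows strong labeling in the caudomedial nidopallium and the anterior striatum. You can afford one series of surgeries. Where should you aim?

Before choosing, watch those recordings. Playback often makes finches hop in darkness, and hopping itself induces ZENK in the anterior striatum. A lesion there might impair responding, which you could misread as failed recognition. Score movement blind, derive a stillness threshold from resting controls without consulting expression, and choose targets where awake, silent, still listeners exceed equally still controls. You might lose half your listeners, though that estimate is shaky. Measure your own retained fraction p, and if you are k birds short, test about k/p more before operating.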